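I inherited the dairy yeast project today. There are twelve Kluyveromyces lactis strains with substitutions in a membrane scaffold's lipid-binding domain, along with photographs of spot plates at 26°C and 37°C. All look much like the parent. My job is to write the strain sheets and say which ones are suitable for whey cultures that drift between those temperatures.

Can I approve the whole range? Only if growth worsens steadily with heat, and it needn't. Baker's yeast with changes near a lipid pocket can fail at 35°C and recover at 37°C, possibly through increased PI(4,5)P2. That is slim evidence for my species, so I need plates of my own.

I'll spot all twelve beside the parent at 26, 30, 35, and 37°C, measure the incubator temperatures, and repeat any dip. Until then, each sheet will say, "This strain grows at 26°C and 37°C. Intermediate temperatures are untested, and its temperature sensitivity is unresolved."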